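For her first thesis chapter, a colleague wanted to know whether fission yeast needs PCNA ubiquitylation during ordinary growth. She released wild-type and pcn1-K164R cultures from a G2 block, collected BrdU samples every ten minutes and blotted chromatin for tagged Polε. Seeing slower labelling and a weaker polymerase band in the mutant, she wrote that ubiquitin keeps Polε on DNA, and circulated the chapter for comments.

The chapter supports only a probably partly defective PCNA. Removing the ubiquitin ligase Rad18 barely slows bulk replication, and removing either Rad18 or the SUMO ligase Pli1 leaves bound Polε apparently unchanged. She should therefore credit neither observation to lost modification. Ubiquitylation loss is subtler: rad18Δ delays late-replicating regions, lowers loaded PCNA and increases single-stranded gaps. Because reports differ between laboratories, she should repeat her assays with both deletions and rad18Δ K164R, assigning to ubiquitylation only defects that rad18Δ and K164R share and that are no worse in the double mutant.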